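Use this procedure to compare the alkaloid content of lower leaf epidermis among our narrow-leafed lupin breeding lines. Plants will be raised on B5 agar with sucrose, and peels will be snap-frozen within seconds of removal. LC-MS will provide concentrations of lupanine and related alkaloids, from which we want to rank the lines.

Direct peeling suits this job. Near-total alkaloid loss occurs when detached lupin epidermis spends about six hours in B5 feeding medium, and it can undermine a tracer assay. Here B5 only supports the growing plant, and the peels are frozen as soon as they come off.

1. Sample leaves of matching age from several plants per line, so that development and individual variation are not mistaken for line differences.
2. Pull off the lower epidermis and discard pieces with green tissue attached, since mesophyll would alter the measured concentration.
3. Snap-freeze each piece before starting the next, to preserve the content it had on the leaf.
4. Weigh frozen and extract with an internal standard, to account for sample size and recovery.
5. Randomize injections and include calibration standards, so that instrument drift does not favor one line.
6. Average by line with plants as the replicates, because peels from one plant are not independent.

Rank the lines on alkaloid per unit of peel mass as measured.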